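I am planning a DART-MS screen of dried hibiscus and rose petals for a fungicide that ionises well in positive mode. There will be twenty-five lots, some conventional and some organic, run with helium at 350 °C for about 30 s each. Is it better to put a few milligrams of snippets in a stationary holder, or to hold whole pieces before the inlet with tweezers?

Best answer. Either way, you have something dry and breakable with hot gas blowing past it into the machine. Such things tend to lose fragments, which can stay inside and be measured again. Specks from a treated lot could then make an organic lot appear sprayed.

People expect this from powders, but dried leaves held bare can also scorch and shed. I suspect that petals do too, though that is an extrapolation. Go with the snippets, and put about 10 mg in the point of a filter-paper disc folded twice into a cone. Clamp it shut with the point on the gas axis, so that solids are caught while vapours escape. Paper can cost sensitivity, so try petals spiked at your required limit in triplicate, then an empty cone. The fungicide should exceed a signal-to-noise ratio of 3 each time and be absent from the blank.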